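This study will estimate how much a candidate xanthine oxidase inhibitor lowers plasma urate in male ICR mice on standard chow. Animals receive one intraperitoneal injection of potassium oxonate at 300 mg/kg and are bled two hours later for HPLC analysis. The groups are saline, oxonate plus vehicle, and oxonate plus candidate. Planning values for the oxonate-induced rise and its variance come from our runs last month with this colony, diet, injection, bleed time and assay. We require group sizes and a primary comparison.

Planning values mislead when they are carried between unlike regimens, especially from injection to gavage. In chow-fed ICR mice, oral oxonic acid at 1.5 g/kg twice daily for up to three days can leave four-hour urate close to saline, and added inosine yields only about 120 µM. Yet a week of oral inhibitor alone at 250 mg/kg daily can raise it in Kunming mice, with kidney injury.

Our values were obtained in this laboratory under the very conditions we will use. Nothing is being extrapolated, so we will use them directly, without another pilot.

The target difference, d, is half the established rise, and s is the standard deviation among oxonate-treated animals. For 80% power at a two-sided 5% level, each group needs approximately 16 × (s/d)² mice, to be finalized with a t-based calculation. Allocation will be random and the assay blinded. The primary analysis compares candidate with vehicle by Welch's test and reports the difference with its 95% confidence interval. Because oxonate responses are inconsistent between laboratories, the analyst will routinely verify induction against the concurrent saline group.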